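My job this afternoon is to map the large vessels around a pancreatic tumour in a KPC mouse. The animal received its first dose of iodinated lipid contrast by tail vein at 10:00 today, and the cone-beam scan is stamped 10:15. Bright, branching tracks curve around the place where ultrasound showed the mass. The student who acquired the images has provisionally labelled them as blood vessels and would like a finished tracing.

Had this scan been taken a day or several days after Fenestra LC, I would hesitate to equate brightness with blood, because that liver agent can gradually accumulate in KPC tumour tissue. Here only fifteen minutes have passed, with no earlier dose. The contrast is still mainly circulating, so the student's reading stands.

I will set my threshold using the aorta, follow the connected branches through successive slices, remove bone and export the vessel map as usual.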